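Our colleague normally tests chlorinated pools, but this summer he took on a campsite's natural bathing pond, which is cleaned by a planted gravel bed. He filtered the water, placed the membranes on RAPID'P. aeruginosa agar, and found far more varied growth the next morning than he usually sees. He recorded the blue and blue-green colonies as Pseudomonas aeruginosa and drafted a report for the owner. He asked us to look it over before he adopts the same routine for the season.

The draft probably understates the count. In water with abundant background flora, most P. aeruginosa colonies on this agar are tinged brown, and a blue-green rule can miss more than half of those in a pond. Widening the colour range is the largest correction.

The wider count then needs confirming, because some other bacteria form colonies on a filter although they cannot grow on the medium itself. We recommend this routine.

1. Hold the membranes at 41.5 °C for 21 ± 3 hours and select those with 10–80 colonies.
2. Mark every brown, green, blue or intermediate colony as presumptive.
3. Transfer each directly to the surface of the same agar, fitting up to eight streaks on a plate, and repeat the incubation.
4. Calculate the concentration from those that regrow in one of these colours. Almost all genuine colonies will. Roughly one pick in seven may fail for a pond, against one in four for effluent, where purely blue or green colonies are mostly other organisms.
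5. Use MALDI-TOF on any isolate that is to be stored.

If the pond's background turns out to be fairly low, he could instead leave the membranes for 44 ± 4 hours, photographing them after day one because colonies merge.

Support for this approach is thin for naturally contaminated ponds, so he should test it on his own water. That means identifying all colonies on several membranes, regardless of appearance, with parallel streaks on non-selective agar to rescue those that fail. From the true and false positives (TP, FP) and negatives (TN, FN), he can obtain sensitivity as TP/(TP+FN), specificity as TN/(TN+FP) and the false share as FP/(TP+FP). Comparing values before and after restreaking should show a much smaller false share and nearly the same sensitivity. He should not assume that the benefit carries over to other agars or temperatures.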